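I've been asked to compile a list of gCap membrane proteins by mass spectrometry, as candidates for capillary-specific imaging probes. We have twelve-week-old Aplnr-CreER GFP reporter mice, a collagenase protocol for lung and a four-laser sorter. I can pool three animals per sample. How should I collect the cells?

Whatever I collect becomes one lysate, named after the label I used. If that label reaches a second population, its proteins join my list with nothing to show their origin. An abundant venous protein could pass for a scarce capillary one, and we would build a probe for the wrong vessel.

This driver does reach further. Roughly 4% of labeled cells in sections are in arteries and veins, tiny vessels may go uncounted, and the share after sorting is unknown. Finding GPIHBP1 won't reassure me, since labeled venules also express its gene.

I'll regard CD31⁺ GFP⁺ cells as a gCap-enriched parent and try a CD157⁻ Kit-high gate inside it, set with fluorescence-minus-one controls. Before any proteomics, I'll compare parent, retained and rejected fractions by qPCR. Slc6a2, Amigo2 and Gja5 should drop in the retained cells, and I'll tighten until they stop dropping or yield runs short.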